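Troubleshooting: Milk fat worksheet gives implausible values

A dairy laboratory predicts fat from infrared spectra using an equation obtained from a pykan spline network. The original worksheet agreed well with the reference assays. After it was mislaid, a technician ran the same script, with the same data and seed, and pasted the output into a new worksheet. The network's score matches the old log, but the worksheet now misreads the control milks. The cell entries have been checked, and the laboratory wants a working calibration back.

Cause: Worksheet equations are produced by matching an elementary function to each spline and estimating its constants. This stage can apparently turn rounding noise into a different answer, so a matching network score does not mean that you rebuilt the original equation.

Check: Predict the validation milks with the equation (e) and the network (n). Calculate fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))². Below roughly 0.5, treat the conversion as failed. This limit is provisional, so compare with measured fat as well.

Remedy: Another rerun may not restore the lost version. Build a replacement from about ten seeds, running at least three about six times each, including the least successful and the one you will adopt. Always pass the full calibration set through immediately before conversion, then refit constants jointly for about 200 steps without sparsity regularisation. Keep every equation, and note spread and failures within each seed and across seeds. Select on validation results and test afterwards.

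Prevention: Back up the coefficients themselves, or retrain with Chebyshev edges so that nothing needs converting.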